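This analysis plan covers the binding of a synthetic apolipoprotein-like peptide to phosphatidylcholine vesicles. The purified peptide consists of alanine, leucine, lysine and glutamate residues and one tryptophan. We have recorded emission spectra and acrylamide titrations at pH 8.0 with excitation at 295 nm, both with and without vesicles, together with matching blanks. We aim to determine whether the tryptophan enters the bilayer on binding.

We will attribute the emission to tryptophan. A tryptophan-free control is needed when a sample contains tyrosines, which can ionize near pH 8, absorb at 295 nm and imitate partly exposed tryptophan at 340-345 nm. This peptide has no tyrosine, so the standard analysis applies.

We will subtract the matching blanks, correct for dilution and inner-filter absorption, and locate each emission maximum. We will then fit F₀/F = 1 + K[Q], where [Q] is the acrylamide concentration. A shift to shorter wavelength together with a smaller K in vesicles will be taken as evidence of insertion.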